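A method that sets two hurdles cannot tell you that a missing result fell at the first. To be counted on a plate, an ampicillin-treated bacterium must both survive the drug and grow on rich agar. Many survivors from fast-growing minimal-medium cultures manage only the first, possibly because of wall damage, so the count understates survival.

**Exercise**

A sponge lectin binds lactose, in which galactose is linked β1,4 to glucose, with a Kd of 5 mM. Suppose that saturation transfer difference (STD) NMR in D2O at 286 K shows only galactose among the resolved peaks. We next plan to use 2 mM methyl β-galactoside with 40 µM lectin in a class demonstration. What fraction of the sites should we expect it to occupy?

**Solution**

A residue also faces two hurdles. It must contact the protein, as the bacterium must survive, and it must present a resolved, nonexchangeable proton within about 5 Å, as the survivor must grow on agar. Glucose bound through its hydroxyls could clear only the first, so borrowing lactose's Kd may overestimate occupancy.

That Kd gives [L]/([L] + Kd) = 2/7, or 29%. If glucose contributes just 1.3 kcal/mol, however, Kd rises to about 50 mM and occupancy falls to 4%. The class might see nothing.

The spectrum cannot decide between these outcomes, because seeing only the terminal sugar does not mean that it binds unaided. The silent galactose of sialyllactose can supply some 30% of an interface, which is grounds for checking glucose here. Before the class, run lactose, its β1,6 isomer allolactose and the galactoside, each at 2 mM with 40 µM lectin and 2 s saturation. If all respond, galactose suffices, and a titration should give its occupancy. If only lactose responds, glucose and its linkage probably matter, so use lactose for the demonstration.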